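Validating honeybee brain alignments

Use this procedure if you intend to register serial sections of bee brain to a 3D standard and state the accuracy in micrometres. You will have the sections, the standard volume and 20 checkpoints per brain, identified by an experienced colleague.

Checkpoints chosen by eye bring their own error. In simulated mouse hindbrain it can be several times the algorithm's, so check for that risk in bees.

1. Slice and distort the standard, saving the transforms, so that true positions are known.
2. Have your colleague mark this stack blind, and register it. Merely re-marking real sections would miss consistent bias.
3. Score colleague and algorithm separately against the truth, because their disagreement mixes both errors.
4. Report both beside the combined error, and flag the algorithm's figure as probably optimistic.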